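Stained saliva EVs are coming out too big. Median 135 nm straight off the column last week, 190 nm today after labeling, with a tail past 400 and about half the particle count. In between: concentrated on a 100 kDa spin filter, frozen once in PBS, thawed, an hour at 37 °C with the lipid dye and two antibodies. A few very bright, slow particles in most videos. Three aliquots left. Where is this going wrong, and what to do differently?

This looks like aggregation, most likely during labeling. Larger sizes, fewer particles and bright, slow objects all fit clumping, though several steps could contribute:

- The lipid dye is my first suspect, especially if it is PKH or a similar long-chain dye, which can form particles and enlarge vesicles. Try five to ten times less, added with rapid mixing.
- Freezing in plain PBS causes both clumping and loss. For future preps, stain fresh or store at −80 °C with 25 mM trehalose in low-bind tubes.
- Spin concentration loses EVs on the membrane and packs them together with salivary mucins. Concentrate less, in short spins with gentle mixing between, or skip it.
- Antibodies can contain aggregates or bridge vesicles. Spin the stocks at about 17,000 g for 10 minutes and titrate them.

Thaw just one aliquot and measure a little immediately, unstained. Split the rest into unstained, dye only, antibodies only and full stain, and incubate as before, alongside dye and antibody blanks without EVs. Include a full stain with a tenth of the dye if volume allows. Read everything in scatter with last week's settings, then in fluorescence. This matters because fluorescence can miss small, dim vesicles, and turning the camera down for bright clumps hides them too.

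If the freshly thawed sample is already near 190 nm, the filter or freeze is responsible. If it is near 135 nm, whichever tube grows identifies the culprit, with growth in the unstained tube implicating the warm incubation. Bright particles in a blank mean that reagent makes its own.

For the second aliquot, use spun antibodies for an hour at room temperature, add the reduced dye last, and keep the third in reserve. If the damage precedes staining, five minutes at 2,000 g may clear the largest clumps for marker work, but reliable sizing will need fresh saliva, measured before and after concentration.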